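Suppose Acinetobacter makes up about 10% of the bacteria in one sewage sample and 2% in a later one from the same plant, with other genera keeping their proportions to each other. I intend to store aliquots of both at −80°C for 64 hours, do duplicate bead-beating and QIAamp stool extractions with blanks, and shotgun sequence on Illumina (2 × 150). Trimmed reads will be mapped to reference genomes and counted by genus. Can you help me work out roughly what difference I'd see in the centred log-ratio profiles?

Because the other genera keep their mutual proportions, the relevant quantity is Acinetobacter relative to the rest. This falls from 10/90 to 2/98, a factor of 5.4, or 1.69 natural-log units. Centring across D genera gives Acinetobacter a change of −1.69 × (1 − 1/D) and every other genus +1.69/D.

Freezing could alter recovery unevenly, but a genus-specific bias shared by both samples cancels in this difference, as do consistent lysis and genome-size effects. Erasing the signal would require roughly fivefold different relative recovery between identically handled samples, which is implausible after one freeze. Growth stops at −80°C, and promptly thawed, cold aliquots allow far less than one doubling.

Read depth is also unlikely to limit the comparison. Even 100,000 assigned reads would give roughly 10,000 versus 2,000 Acinetobacter counts, with counting error near 0.03 log units. Sparse genera should be filtered to one shared set so that zeros do not shift the centre.

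Acinetobacter should therefore be about 1.7 centred log-ratio units lower in the later sample, or 2.4 in log2 units. With 100 genera, each of the others would rise by only about 0.02, leaving the remaining profile essentially unchanged.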